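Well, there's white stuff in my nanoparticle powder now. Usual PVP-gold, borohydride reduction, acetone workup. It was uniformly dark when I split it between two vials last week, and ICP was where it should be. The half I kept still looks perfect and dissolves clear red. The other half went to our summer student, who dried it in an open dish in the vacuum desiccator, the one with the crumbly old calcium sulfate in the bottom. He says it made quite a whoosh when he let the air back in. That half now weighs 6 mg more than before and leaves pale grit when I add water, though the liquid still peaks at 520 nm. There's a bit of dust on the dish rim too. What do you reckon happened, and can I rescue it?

Almost certainly that's calcium sulfate, blown into the open dish when the air rushed back in. Drying should only take weight off, so the extra 6 mg, along with the dust on the rim, points to something falling in. The good half clears your synthesis, and the unchanged 520 nm peak suggests the gold is fine, so it should be quite rescuable.

Disperse the affected powder in a small amount of deionized water, then promptly spin at about 200 to 500 g for two or three minutes. Gold this small will stay up while the grit drops. Pass the red liquid through a 0.2 micron PES syringe filter, and give the grit one quick rinse if it's holding any color.

Calcium sulfate dissolves at about 2 mg per mL, so even a clear filtrate will carry some. Remove that with three or four rounds of dilution and concentration in a 10 kDa centrifugal filter, or dialyze overnight with a few water changes. Don't rely on another acetone precipitation, since the sulfate will come down with the gold. If the desiccant was the blue or pink indicating kind, there may be a little cobalt too, so use your clean half for any biological or catalytic work.

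Afterward, compare the normalized spectra of the two halves. A matching peak width, with no extra absorbance at 600 to 700 nm, means you can carry on. Repeat the ICP if you dose by powder weight, because washing can remove some PVP and change the gold fraction. You can add calcium to that run to confirm the cleanup.

Next time, cover the dish with perforated foil, replace the crumbly desiccant, and show the student how to vent slowly. A scrap of filter paper held over the inlet before opening the tap softens the rush, and it drops off once the pressure has equalized.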